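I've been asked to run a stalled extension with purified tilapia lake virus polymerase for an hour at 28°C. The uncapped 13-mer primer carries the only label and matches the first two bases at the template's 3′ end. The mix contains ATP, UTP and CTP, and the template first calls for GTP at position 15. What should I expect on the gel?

Unprimed RNA can't confuse the picture, since only the primer is labelled.

I do notice a short overlap sharing an active site with free nucleotides. Where two things need one site, the poorer binder can be shut out. With this enzyme, a primer matching three bases works weakly on ATP and UTP, then fails with CTP, probably because CTP takes the incoming nucleotide site opposite base 2.

That failure needs a primer pairing beyond this +1 position, towards the sequestered third base. Mine stops at base 2, so it already suits the way the template is held, and two-match primers extend with CTP present.

I'll run it as written. Copying should stop after position 14, giving 13 + 14 − 2 = 25 nucleotides. Misincorporation may add a band about two nucleotides longer.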